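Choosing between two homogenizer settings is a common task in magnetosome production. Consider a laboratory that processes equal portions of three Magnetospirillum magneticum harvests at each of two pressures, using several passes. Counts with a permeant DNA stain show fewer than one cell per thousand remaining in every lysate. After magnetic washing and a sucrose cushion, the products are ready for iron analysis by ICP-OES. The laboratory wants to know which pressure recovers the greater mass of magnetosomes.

Total iron is an appropriate measure for this comparison. It becomes unreliable when an appreciable share of the bacteria escape disruption, because whole cells can accompany magnetosomes through both the magnet and the cushion. Magnetite may account for only 25–45% of their iron, so a preparation with a tenth of its cells unbroken can read roughly 25–45% too high.

Here the counts exclude that explanation. With fewer than one cell in a thousand remaining, the calculated excess is below half a percent even if cells are recovered as efficiently as free particles. No correction or further disruption is called for, and the ordinary procedure applies.

1. Record the final volume of each product and the biomass from which it came. Use the same basis, preferably dry weight, throughout.

2. Resuspend each product thoroughly and withdraw replicate aliquots at once. Magnetosomes settle and clump, so careless sampling can introduce more error than the instrument does.

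3. Digest the aliquots completely in acid, following the laboratory's established procedure for iron oxides. Carry a buffer blank through the same treatment.

4. Dilute the digests into the calibration range and measure them against iron standards prepared in matching acid. Include a check standard to reveal drift.

5. Subtract the blank and calculate yield as iron concentration × dilution factor × product volume / starting biomass. To express the result as magnetite, divide the iron mass by 0.724.

6. Calculate the difference between pressures within each harvest, then report the mean difference and its confidence interval. The three harvests are the independent replicates, while repeated readings of one digest describe only analytical precision.

If one pressure gives consistently more iron, beyond the experimental uncertainty, conclude that it recovers more magnetosome material. If the data do not distinguish them, choose on practical grounds such as processing time, cooling demand and equipment wear.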